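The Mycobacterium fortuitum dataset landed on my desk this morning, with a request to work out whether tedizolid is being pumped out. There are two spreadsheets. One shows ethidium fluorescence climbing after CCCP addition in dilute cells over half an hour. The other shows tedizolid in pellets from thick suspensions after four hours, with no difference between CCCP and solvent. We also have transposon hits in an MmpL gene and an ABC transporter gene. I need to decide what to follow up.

Data like these arise when a dose is checked in a quick dye assay and carried over to mass spectrometry, which needs much more biomass. The drug may not be exported. Alternatively, CCCP may act more weakly under those conditions, or the two substrates may depend differently on the gradient. Evidence for such misses is sparse, but I cannot use this null to rank ABC above MmpL.

Both hits stay. I'll confirm that their knockdowns sensitize cells, then deplete each for 18–24 hours alongside a non-targeting guide. Half of each culture gets an hour in 4% paraformaldehyde, with fixation checked separately using ethidium. Both halves get 20 µM tedizolid for four hours and two cold washes.

Using signals corrected to the internal standard, I'll take A = pellet / (initial medium × optical density), then R = A(depleted) / A(undepleted) for each half. If replicates put R above one in living cells alone, I'll suspect efflux. If fixed cells rise too, I'll suspect the envelope, without ruling out pumping.

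Last comes guide-resistant complementation, including any operon partner. At matched expression, working protein should lower tedizolid and inactive protein should not.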